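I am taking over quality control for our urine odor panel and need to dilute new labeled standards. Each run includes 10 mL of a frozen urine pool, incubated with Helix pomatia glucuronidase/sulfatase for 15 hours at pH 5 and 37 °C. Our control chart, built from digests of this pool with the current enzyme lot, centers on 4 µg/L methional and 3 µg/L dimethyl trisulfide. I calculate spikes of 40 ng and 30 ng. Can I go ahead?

Yes, those amounts are right. Trouble comes when someone takes concentrations from untreated urine and assumes they will hold after digestion because the compounds offer no obvious place for conjugation. Both of yours can climb tenfold or more, leaving too little standard in the flask. Your chart, though, was built from digests of the same pool with the same enzyme lot. Whatever the treatment releases or forms is already in those numbers, and multiplying them again would overspike the control.

Keep the usual calculation of concentration × urine volume: 4 ng/mL × 10 mL is 40 ng, and 3 ng/mL × 10 mL is 30 ng. Add the standards at the same stage as in the charted runs, since timing may affect results for reactive compounds. Extract as before, and retain a calibration covering analyte-to-standard ratios of 1:5 to 5:1. The control should land close to 1:1. Plot the first result against the existing limits, and if it falls outside them, begin by checking your new dilutions.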